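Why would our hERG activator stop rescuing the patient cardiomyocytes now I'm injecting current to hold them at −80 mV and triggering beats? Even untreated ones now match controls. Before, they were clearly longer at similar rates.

Most likely the new protocol has masked the phenotype, leaving the activator nothing to rescue. Stem cell-derived cardiomyocytes have little IK1, so they sit depolarised and rely heavily on IKr for repolarisation. A steady injected current keeps flowing throughout the action potential, and in such small, high-resistance cells even a few tens of pA can rival IKr. It can shorten the plateau regardless of genotype, especially if the patient cells are more depolarised and need more of it. Starting from −80 mV also restores sodium and transient outward current availability, which reshapes the action potential.

Triggering alone may hide a difference too. If hERG deactivates faster in the patient cells, their spontaneous beats can start more depolarised, which probably contributes to the prolongation. A stimulus pre-empts that late diastolic drift.

First, plot APD90 against holding current in pA/pF for your existing cells and compare the current needed by each line. Then record 1 to 2 minutes of spontaneous beating without injection, comparing APD90, take-off potential and upstroke velocity at similar cycle lengths. Pace the same cells at one rate with no holding current, just enough to reach about −70 mV, and enough for −80 mV. This shows whether pacing or rising current removes the difference. Try about 100 nM E-4031 on controls held at −80 mV too, since little prolongation would mean the protocol has become insensitive to IKr.

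If pacing removes it, test rescue during spontaneous beating and report both modes. If the current does, try dynamic clamp with a simulated IK1, which rectifies and so contributes little during the plateau. Scale it to capacitance and use the smallest conductance that gives a stable resting potential, because too much will also hide the difference. Otherwise, use minimal holding current and pace at 0.5 to 1 Hz with pulses of 2 to 3 ms at about 1.2 times threshold. Check your liquid junction correction, as an uncorrected −80 mV can really be near −95 mV with gluconate solutions.

If the difference doesn't return even during spontaneous beating, suspect IKr rundown or a change in differentiation batch. Use perforated patch at 35 to 37 °C, or fall back on monolayers with a voltage dye, unpaced and paced. Retest the activator from fresh stock once the untreated difference is back.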